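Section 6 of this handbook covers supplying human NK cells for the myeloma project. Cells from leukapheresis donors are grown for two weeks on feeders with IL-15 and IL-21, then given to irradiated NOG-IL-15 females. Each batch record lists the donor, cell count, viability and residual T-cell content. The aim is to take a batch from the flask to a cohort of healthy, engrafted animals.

1. Expand surplus cells, preferably in a first expansion, because some will die and thawed, re-expanded cells engraft less well.
2. Give 0.9 Gy four days before transfer, since this strain tolerates 1.5 Gy poorly.
3. **Withdraw all cytokines for the last two to four days.** Wash and reseed at one million per mL in RPMI with 10% serum, starting with 48 hours. This step matters most. Fully activated cells, even when washed, can release IFN-γ and cause serious weight loss within two days. T-cell depletion only addresses later graft-versus-host disease.
4. Stain before and after withdrawal. Lower CD69 with preserved viability, CD16, NKp46 and NKG2D indicates quieter but healthy cells.
5. Inject ten million washed cells intravenously. Host IL-15 sustains them from here.
6. Record baseline and daily weights and apply humane endpoints, because illness can develop quickly.
7. Pilot every donor in irradiated mice, as reliability across donors is unproven. Require stable weight, minimal plasma human IFN-γ and NK persistence at three weeks. If weight falls, try four days of withdrawal or another donor.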